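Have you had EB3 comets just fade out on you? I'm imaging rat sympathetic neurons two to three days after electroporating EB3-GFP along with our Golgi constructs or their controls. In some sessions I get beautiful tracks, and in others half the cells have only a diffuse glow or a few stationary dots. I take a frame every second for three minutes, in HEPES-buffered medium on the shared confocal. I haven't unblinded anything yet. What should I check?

My first suspect is temperature, since this varies by session and cooling suppresses microtubule growth. Probe the medium in a spare dish, preheat the enclosure and objective for an hour, and keep the cells at 36 to 37°C. Comets returning within minutes of warming would settle it.

If movies start well and then fade, try an unexposed field. Good comets there suggest bleaching, photodamage or focus drift, so lower the laser, image every two seconds and use focus lock. If only bright cells look diffuse, choose dimmer ones or halve the EB3 plasmid.

Stay blinded, and start each session with an EB3-only dish. If that looks good while coded dishes fail, have a colleague check whether failures follow a construct. If it's the Golgi-binding AKAP9 fragment, check survival and try imaging at around 36 hours, since prolonged expression can kill sensory neurons and might harm yours. Record cometless cells rather than discarding them, as they could be your phenotype.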